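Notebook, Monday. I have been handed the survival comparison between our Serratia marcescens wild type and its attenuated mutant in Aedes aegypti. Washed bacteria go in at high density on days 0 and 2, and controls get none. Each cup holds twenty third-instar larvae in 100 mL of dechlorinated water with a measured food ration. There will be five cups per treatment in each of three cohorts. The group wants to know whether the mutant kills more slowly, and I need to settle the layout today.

I will run the three treatments as proposed and compare their survival in the ordinary way.

I did pause over the high density. When adults have only a thick suspension of bacteria in sugar to drink, their deaths partly reflect a lack of clean water. That can cost the hosts of a mild strain more days than those of a harsh one, making the strains look too alike. For adults fed that way, I would supply separate water and keep matched cups without it.

My animals are larvae, however, and they live submerged. They do not depend on a sugar pad for their liquid, so there is no missing drink to restore and no reason to double the cups.

I will match bacterial density between strains, keep volume and food equal, and randomize shelf positions. Each day I will record deaths and pupations. Then I will plot survival and estimate the strain effect in a model that accounts for cup and cohort. If the controls stay healthy and the mutant's hosts die later, I will report slower killing at this dose.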